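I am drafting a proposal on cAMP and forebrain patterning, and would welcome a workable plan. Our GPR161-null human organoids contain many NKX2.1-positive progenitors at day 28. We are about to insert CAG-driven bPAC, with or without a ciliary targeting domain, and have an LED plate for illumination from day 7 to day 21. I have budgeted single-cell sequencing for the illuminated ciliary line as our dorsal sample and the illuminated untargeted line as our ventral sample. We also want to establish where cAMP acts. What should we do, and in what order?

Change the ventral sample to the parental mutant. With CAG expression and fourteen days of light, untargeted bPAC should be considered a dorsalising treatment. Prolonged cAMP elevation can suppress this phenotype from either compartment, so your present budget could buy two dorsalised samples.

1. Base your predictions on cyclase activity. Expect the most ventral cells in the parent, lit or dark, similar or somewhat fewer in dark bPAC lines, and the fewest in both lit bPAC lines.

2. While making the lines, give the parent continuous 500 nM forskolin over the same window, alongside vehicle. If it restores dorsal identity, plan on untargeted bPAC doing likewise.

3. Build both constructs with the F198Y variant, because wild-type bPAC leaks enough to partly rescue in darkness. Handle cultures under 660 nm light, and compare each dark line with its parent.

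4. Begin with 100 ms pulses at 470 nm every two minutes, since 500 ms pulses can impair viability. Grow all three lines both lit and dark.

5. For each construct, calculate D = ventral fraction in darkness minus ventral fraction in light. Estimate D(ciliary) minus D(untargeted) as a construct-by-light interaction with a confidence interval. Ciliary rescue alone shows only sufficiency, and a nonsignificant interaction does not prove equal potency. If both rescue, reduce light or expression and measure ciliary and cytosolic cAMP, looking for a dose that separates them.

6. Stain siblings before paying for sequencing. Score NKX2.1 and NKX2.2 separately from PAX6, as they need not change reciprocally. Add FOXA2 and GSX2, because the mutant tissue may be hypothalamus-like despite a telencephalic protocol.

The evidence comparing compartments is limited, so let your staining establish how many ventral cells remain. Weaker or shorter stimulation may still reveal ciliary specificity, but you would need to demonstrate it at the settings you actually use.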